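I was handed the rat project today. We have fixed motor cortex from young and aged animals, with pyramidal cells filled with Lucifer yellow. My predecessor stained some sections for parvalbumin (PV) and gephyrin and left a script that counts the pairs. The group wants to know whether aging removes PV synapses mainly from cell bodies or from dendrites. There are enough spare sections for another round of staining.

These counts arise only where a synapse holds enough gephyrin to see. In mice, perhaps a fifth to a third of somatic PV synapses fall short, versus a tenth on dendrites, so the script could skew my comparison. I can't assume those rates for rats.

I'll restain and count synapsin-containing PV boutons facing GABA-A α1 on the filled cell. That marker could miss synapses too, so I need electron microscopy to establish false negatives for soma and dendrites separately, at both ages. Then I'll divide each chance-subtracted count by its own detection rate.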